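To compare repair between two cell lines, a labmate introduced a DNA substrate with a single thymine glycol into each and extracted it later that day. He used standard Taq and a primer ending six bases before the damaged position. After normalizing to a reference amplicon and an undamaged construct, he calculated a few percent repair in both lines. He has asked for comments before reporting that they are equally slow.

Move the primer forward until it covers the thymine glycol with an A and ends one nucleotide beyond it, then measure again. From its present position, Taq bypasses the lesion often enough to explain his entire signal. The overlapping primer should suppress unrepaired DNA by five or six cycles, leaving around 2–3% background to measure and correct for. He should keep his non-proofreading Taq, as proofreading would reduce the separation to about a cycle. This placement is not proven for every sequence, so he should compare neighboring endpoints on pure damaged and undamaged templates.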